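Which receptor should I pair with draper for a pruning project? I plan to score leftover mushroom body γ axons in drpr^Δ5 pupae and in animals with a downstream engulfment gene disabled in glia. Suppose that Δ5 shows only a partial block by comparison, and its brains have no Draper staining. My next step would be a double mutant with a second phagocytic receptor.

What stands out is that your only evidence for complete loss is staining of Δ5. That deletion removes the promoter but leaves the draper coding sequence intact. Although it stains negative, adult heads give Western bands matching Drpr-II and Drpr-III. Changing to drpr^CR1 won't settle things, because that frameshift keeps short isoforms too.

The Δ5 bands could be cross-reaction, and they are known from adults, so they don't show that Δ5 is milder than a true null in pruning. You need evidence from your own stage.

Blot pupal brains, starting with the conditions that work for heads, which are the C-terminal antibody 5D14 at 1:500. Run wild type next to them, plus a confirmed protein null if you can get one.

Meanwhile, cross Δ5 to a deficiency covering draper. Score leftover axons in those pupae, Δ5 homozygotes and wild type at the same age. More axons over the deficiency would suggest residual activity, though equal numbers wouldn't exclude it. If pruning gets worse, delete the coding region, verify protein loss, and score that line before choosing a second receptor.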